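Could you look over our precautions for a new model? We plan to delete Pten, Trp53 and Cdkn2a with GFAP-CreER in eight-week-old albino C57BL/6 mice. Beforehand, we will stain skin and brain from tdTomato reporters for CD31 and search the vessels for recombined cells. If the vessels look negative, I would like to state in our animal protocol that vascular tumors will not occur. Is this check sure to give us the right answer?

A quick negative would confuse seeing no labeled cells with there being none, and rare cells are enough to matter. One GFAP-CreER line, on a mainly FVB/NJ background, reaches only rare skin endothelial cells, yet nearly all mice get angiosarcoma after Pten, Trp53 and Ptpn12 are deleted at four to six weeks. The same driver gives no cutaneous vascular lesions with Pten/Trp53 alone. Your check can show that Cre reaches endothelium, but the gene combination determines whether tumors follow. With your different background, age and genes, it is the right first step, though it cannot guarantee the outcome.

Here is how I would run it.

1. Dose the reporters at eight weeks, exactly as you will dose the tumor cohort. Add uninduced and Cre-negative groups.
2. Harvest several skin sites from several mice, plus brain and internal tissue. Include the mediastinum, where that line occasionally gives angiosarcoma.
3. Prepare 12 µm cryosections, apply anti-CD31 at 1:100 and amplify with tyramide.
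4. Navigate by CD31, then check each vessel for tdTomato. Take confocal stacks of every candidate, especially in brain, where labeled astrocyte endfeet wrap the vessels.
5. Count the endothelial cells you examine, since a negative means little without that number. Assuming independent labeling, zero among N puts the 95% upper bound at roughly 3/N. That is 1% for 300 cells and 0.1% for 3,000, for those sites and that regimen. Neither figure is a safety threshold.
6. Read positives against the controls. Labeling that Cre-negative mice lack means your driver reaches endothelium. If uninduced mice have it too, recombination there occurs without tamoxifen.

If you find nothing, put the sampled sites and detection limit in the protocol in place of your promise. If you find even a few cells, name endothelium as a possible tumor source, check for internal tumors at necropsy, and schedule inspections for dark lesions, which will stand out on your albino mice.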